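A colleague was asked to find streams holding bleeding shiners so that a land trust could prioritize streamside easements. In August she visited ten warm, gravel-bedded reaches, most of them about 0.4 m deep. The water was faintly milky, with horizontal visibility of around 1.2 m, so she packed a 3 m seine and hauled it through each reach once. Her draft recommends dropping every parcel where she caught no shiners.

A catch record arises only when a fish is both present and caught, so her blanks mix vacant reaches with occupied ones where the net failed. No parcel should be dropped yet.

The milky water was not a good reason to seine. Haze reduces detection by nets as well as by eye, and snorkeling can still do better near 1 m visibility. It often finds open-water minnows two to three times as frequently, and depths like hers help a snorkeler while doing nothing for a seine.

She should snorkel 100 to 200 m per reach in good daylight, heading upstream at about 2 m per minute, at least twice. She should log clarity, depth, velocity and temperature, then estimate per-visit detection p with an occupancy model. The chance of missing an occupied reach in k independent visits is (1 − p)^k. If p were 0.3, her single visit would miss 70%.

The evidence covers few species, so she should confirm the advantage for this shiner by snorkeling and then seining several reaches.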